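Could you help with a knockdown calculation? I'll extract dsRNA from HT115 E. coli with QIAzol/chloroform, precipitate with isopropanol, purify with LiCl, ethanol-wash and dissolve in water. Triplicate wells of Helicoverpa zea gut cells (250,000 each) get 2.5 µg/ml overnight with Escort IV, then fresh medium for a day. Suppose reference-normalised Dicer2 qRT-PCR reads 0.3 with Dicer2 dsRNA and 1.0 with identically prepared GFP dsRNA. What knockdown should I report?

Let's follow a gut cell through the experiment. Overnight it meets lipid complexes carrying dsRNA, along with whatever survived purification. Could phenol, guanidinium, lithium or bacterial debris poison it or make it detach? Phase separation, two precipitations and an ethanol wash leave little behind, and the stock is diluted again into medium. Even if we left 10 mM lithium in a 1 µg/µl stock, the 400-fold dilution would give only about 25 µM, far below the millimolar levels that trouble cells. Traces of bacterial cell wall might stir an immune response, but the GFP wells meet the same material. To fake our result, contaminants would have to lower Dicer2 threefold relative to the reference in only one of two identically made preparations, which is unlikely. Simple cell loss normalises out.

Over the following hours, the cell dices the dsRNA, loads Argonaute2 and starts cutting Dicer2 messages. We might wonder whether silencing Dicer2 switches off the silencing itself. However, existing Dicer2 protein does the early processing, and loaded Argonaute keeps working for days. After a day in fresh medium, roughly 40 hours from the start, the cell should still be silenced.

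At harvest, the cell may also still hold some input dsRNA. If our qPCR amplicon lies within that sequence, it could be counted as transcript. That would hide some knockdown and could not create the drop we see, and an amplicon outside the dsRNA region avoids it.

So we calculate (1 − 0.3/1.0) × 100 and report about 70% knockdown of Dicer2 mRNA relative to the GFP dsRNA control, one day after the medium change. That is the right comparator, since it shares the transfection and any general response to dsRNA. The figure describes transcript averaged across the well, and protein may have fallen less.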